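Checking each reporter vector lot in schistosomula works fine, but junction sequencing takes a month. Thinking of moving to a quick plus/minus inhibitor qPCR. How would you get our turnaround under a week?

I'd release lots on retrotransposon-anchored qPCR of active versus heated vector, and keep junction sequencing for new constructs or process changes. An inhibitor test could fail good lots, because in intact schistosomula antiretrovirals can leave the provirus signal undiminished despite integration. The reason is uncertain, possibly poor uptake or drug export, and switching from AZT to nevirapine or an integrase inhibitor is no reliable fix.

Assuming an HIV-1-based vector, this schedule fits:

- On day 0, set up triplicate wells for the new lot and a sequencing-verified reference lot, each active or heated, plus unexposed controls.

- On day 1, add nuclease-treated vector at your usual dose, or a matched dose heated at 65 °C for two hours. Wash thoroughly on day 2, since residual plasmid can swamp the difference.

- On day 3, extract DNA and measure early and late reverse transcription products against a single-copy schistosome gene. Include a plasmid backbone assay to reveal carryover.

- On days 4 and 5, run the anchored assay, since heating alone can't exclude unintegrated DNA. Use two independent anchor sets and a no-anchor control, and divide preamplified copies by copies in equally diluted, unamplified DNA. Add reporter RT-qPCR if expression matters.

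Before switching, try this on three or so lots that passed sequencing, plus a tenfold dilution to mimic a weak lot. Provisional pass criteria could be heated vector near background and an active signal clearly above the controls and within threefold of the reference, adjusted once you know the scatter. Freeze the reference in single-use aliquots so that it doesn't drift. Archived DNA from your sequenced lots lets you start validating now.

If you still want an inhibitor arm, treat it as exploratory and check the same drug and vector together in HEK293T cells. Inhibition there shows that the reagents work, but not that the drug acts inside larvae.

Book cercarial shedding around each lot's arrival, or waiting for larvae could cost you the week.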